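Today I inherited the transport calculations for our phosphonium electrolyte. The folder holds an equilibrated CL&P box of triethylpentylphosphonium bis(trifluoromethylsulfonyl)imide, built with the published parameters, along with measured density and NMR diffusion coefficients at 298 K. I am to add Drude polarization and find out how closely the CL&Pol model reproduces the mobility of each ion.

Do I need new charges first? I would if this were tetracyanoborate. Its CHELPG charges can look fine until Drudes are added, whereupon the anions clump and diffusion drops severalfold. The remedy there is atomic dipole moment corrected Hirshfeld (ADCH) charges, with Lennard-Jones scaling limited to cation–anion pairs.

My anion is bis(trifluoromethylsulfonyl)imide, however, and its polarizable model is acceptable with the existing charges. ADCH is not known to be better in general, so I will keep the published values.

I will add Drude particles with the standard polarizabilities and Thole damping, apply the normal CL&Pol Lennard-Jones scaling, and read through the resulting coefficients. Next I will equilibrate at 298 K and 1 bar, keeping the Drude motion cold with its own thermostat. Production must last until each ion's mean squared displacement is linear in time, and one sixth of that slope gives its diffusion coefficient. Finally, I will set the density and both coefficients beside the measurements, with uncertainties from independent runs.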